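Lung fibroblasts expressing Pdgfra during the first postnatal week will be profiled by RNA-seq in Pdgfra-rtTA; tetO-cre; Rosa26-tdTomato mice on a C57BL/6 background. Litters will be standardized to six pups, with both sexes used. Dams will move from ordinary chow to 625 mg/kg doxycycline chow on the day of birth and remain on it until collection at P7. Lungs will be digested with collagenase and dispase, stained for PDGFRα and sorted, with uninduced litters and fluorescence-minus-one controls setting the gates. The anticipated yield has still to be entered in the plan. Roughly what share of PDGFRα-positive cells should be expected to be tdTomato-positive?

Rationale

The labelled share depends on doxycycline reaching the pups, rtTA driving enough Cre, and tdTomato accumulating before collection. The final step is unlikely to be limiting. This reporter recombines readily, is bright and is inherited through division, so only cells recombining in about the last day should be missed.

Digestion could trim surface PDGFRα and lose the dimmest cells from the denominator. That would lower recovery and perhaps raise the apparent share somewhat, but tdTomato itself is protected inside the cell. Background recombination is measured by the uninduced litters and needs no further allowance.

Drug delivery matters more. Chow at 625 mg/kg is an ample dose for the animal eating it, but pups of this age take only milk. Exposure begins with no prenatal loading, in a dam whose intake may dip around delivery and on changing diet. Only part of her dose then passes through milk and the neonatal gut. Her rising appetite and the small litters help, and doxycycline does reach nursing pups, but seven days on the diet probably amounts to four or five days of useful, relatively low exposure.

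Low exposure would not thin the label evenly. Recombination requires enough Cre within an individual cell, and rtTA abundance follows Pdgfra expression. Strongly expressing septal myofibroblasts should therefore label first, while weaker-expressing matrix fibroblasts and lipofibroblasts may bind the antibody yet remain unlabelled. The near-complete marking possible with direct dosing cannot be assumed, and the RNA-seq profile risks overrepresenting myofibroblasts.

The planning figure is therefore about 40% of PDGFRα-positive cells in triple-transgenic pups, with roughly 20 to 70% plausible. Confidence is moderate that labelling will be clearly incomplete and low for the exact value. The first induced litter should be used to measure the share separately in PDGFRα-bright and PDGFRα-dim cells, before animal numbers are fixed or the tomato-positive fraction is treated as representative.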